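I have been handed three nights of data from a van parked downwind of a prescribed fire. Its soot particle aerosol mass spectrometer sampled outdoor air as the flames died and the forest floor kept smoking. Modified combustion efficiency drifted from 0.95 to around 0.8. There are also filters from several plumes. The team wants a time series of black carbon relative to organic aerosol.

My first instinct is to add up every carbon cluster, but the late plumes worry me. They are rich in organics, which the 1064 nm laser can probably char in a van just as in a laboratory. The full sum could make black carbon roughly ten times too high. Could I stop at C₅⁺? No, that ion leads the excess. Subtracting laser-off spectra won't help either, since the extra ions exist only with the laser on.

So I'll count C₁⁺ through C₄⁺ for the entire record, flames included. I'll estimate C₁⁺ from C₃⁺ with the calibrant ratio, add the four nitrate-equivalent signals, and divide by collection efficiency times a relative ionization efficiency recalculated for those ions. My organic denominator must come from the same laser-on minutes.

I'll also watch whether C₅⁺–C₂₅⁺ climbs toward nine tenths of the cluster signal as the fire fades. Support for this cutoff is narrow, so I need to compare my ratios with thermal-optical elemental carbon over 1.8 times vapor-corrected organic carbon from the filters.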